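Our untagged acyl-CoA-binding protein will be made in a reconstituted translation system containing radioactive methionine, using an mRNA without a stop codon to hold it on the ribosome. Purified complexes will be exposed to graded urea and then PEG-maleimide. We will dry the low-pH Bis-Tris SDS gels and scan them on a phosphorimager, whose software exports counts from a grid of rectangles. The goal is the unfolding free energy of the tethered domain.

**Main risk.** The exported grid will not be accepted without adjustment. Peptidyl-tRNA that has been in intermediate urea can travel faster in spite of SDS, slipping beneath a rectangle aligned to the first lane. This happens in the gel, so radioactive detection offers no protection. The lost counts would bias the labelled fraction, and the lower band could pass for a fragment.

**Step 1: Map positions.** We will run the complete urea series with PEG-maleimide omitted. The shift is known only from one protein system, blotted from 12% gels at pH 5.7, and its cause is unsettled. We will therefore measure its magnitude, where it occurs and whether it reverses at high urea.

**Step 2: Remove the tRNA.** A portion of each incubated sample will receive RNase A and run on the same gel. Products at one common free-chain height will show that the movement is tRNA-dependent, giving no grounds to infer cleavage, release or unfolding. Unequal heights will be investigated for incomplete digestion, proteolysis or distortion before we proceed.

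**Step 3: Label.** Complexes with one buried cysteine beyond the tunnel will equilibrate for at least two hours at 10 °C, react with 2 mM PEG-maleimide for ten minutes, and be quenched with excess DTT.

**Step 4: Count.** Every rectangle will be moved onto its own band. Where species are resolved and the screen is unsaturated, we will compute f = labelled/(labelled + unlabelled), with labelled meaning PEG-modified.

**Step 5: Fit.** The model is f = a + bK/(1 + K), with K = exp[m([urea] − C)/RT]. It yields the folded baseline a, amplitude b, midpoint C and free energy mC. We will assume that the denaturant dependence m equals that of the isolated protein. Data above about 3 M require independent evidence of intact ribosomes, which a peptidyl-tRNA band does not supply.

**Step 6: Validate.** Labelling and circular dichroism should agree for the isolated protein, and a very long tether should give a similar stability.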